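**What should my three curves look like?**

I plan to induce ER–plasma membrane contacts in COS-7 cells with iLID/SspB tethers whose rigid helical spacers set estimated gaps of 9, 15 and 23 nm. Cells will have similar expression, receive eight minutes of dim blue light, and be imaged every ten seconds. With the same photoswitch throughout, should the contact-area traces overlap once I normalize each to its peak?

**Best answer**

The constructs share a switch, but they differ in how far it can reach, and your readout is a whole assembly. A structure held by many bonds needn't keep the timetable of any one of them. Extra reach probably brings more bonds into play across a broader footprint.

Here, then, iLID's relaxation doesn't by itself set the life of a contact. Using one curve for all three would overestimate how well the 23 nm tether releases, and you might discard it as faulty.

Although the explanation is unproven, the order is established. As the rigid spacer lengthens, contacts form sooner, spread from puncta into islands, dissolve more slowly and leave more behind. Draw the 23 nm trace rising first, falling last and ending highest, with 15 nm in between. Normalizing won't remove this.

Without a spacer, expect half-times around 1.5 minutes for formation and 6 for recovery. Measure the others yourself, fitting recovery to A(t) = P + (A_peak − P)exp(−k_off·t) with the plateau P free. Report ln2/k_off alongside the fraction of induced area that remains.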